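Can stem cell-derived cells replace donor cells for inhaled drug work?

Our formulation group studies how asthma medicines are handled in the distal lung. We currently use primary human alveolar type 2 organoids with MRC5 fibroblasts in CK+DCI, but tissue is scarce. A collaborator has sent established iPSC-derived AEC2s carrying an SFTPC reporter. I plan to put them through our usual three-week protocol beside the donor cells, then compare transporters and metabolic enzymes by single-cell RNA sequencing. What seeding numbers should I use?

The most important number is zero fibroblasts for the iPSC-derived cells (iAEC2s). MRC5 cells sustain your donor organoids, but in iAEC2s they turn down SFTPC and NKX2-1 within seven days and send a fraction into a KRT5-negative, KRT17-positive transitional state. You might reject a useful replacement because your protocol altered it. Three weeks is also too long, as iAEC2s fill the gel in about one, and their KRT8 and KRT17 creep upward afterward.

Here is how I would run it:

1. Three weeks ahead, combine 5,000 sorted donor AEC2s with 50,000 MRC5 cells per 24-well insert, in 100 µL of equal parts Matrigel and medium. Don't passage them, as that costs SFTPC and colony formation.
2. One week ahead, dissociate the iAEC2s and plate them by themselves at 400 cells/µL in Matrigel droplets. Include feeder-free inserts with 10,000 cells in 100 µL of the same half-strength gel to check whether format matters.
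3. Give everything CK+DCI on alternate days, with 500 µL under each insert. Aim for similar confluence on one capture day, shifting these approximate dates to suit pilot growth.
4. That day, also isolate AEC2s from the same donors' frozen tissue. Organoids alone are an incomplete reference because culture dampens maturation and immune genes.
5. Sort for viability, adding EPCAM for cocultures. Expect over 95% reporter-positive iAEC2s, but don't gate on the reporter or you will hide drift.
6. Look for SFTPC-low clusters rich in KRT17, KRT8 and CLDN4. Compute Pearson correlations over roughly 3,000 variable genes, and compare maturation and your drug-handling genes within cell cycle phases.

Tell your team that remaining differences could reflect feeders or time in culture. The fibroblast response has only been established for one combination of line, feeder and medium, so check your collaborator's cells for SFTPC and KRT17 after a trial week with and without MRC5.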